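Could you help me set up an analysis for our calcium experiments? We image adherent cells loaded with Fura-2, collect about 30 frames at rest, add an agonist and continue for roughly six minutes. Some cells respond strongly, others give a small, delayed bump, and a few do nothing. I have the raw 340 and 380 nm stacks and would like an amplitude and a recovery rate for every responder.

Start by finding out how the ratio was changing before you stimulated. Dividing the channels only cancels fading if both fade equally fast. Any mismatch survives ordinary baseline subtraction, and it would hurt your recovery rates and small, delayed bumps most.

1. Align the stacks, remove background and form ratios.

2. Fit D(t) = a·exp(−bt) to the mean ratio of the cell-covered area, using just the 30 resting frames and allowing a rise or fall. Resist pinning the curve to the recording's end, when calcium is often still high.

3. Carry the curve through all six minutes and calculate R(t)·D(0)/D(t) from each cell's ratio R.

4. Zero each corrected trace on its resting mean, discarding points more than two standard deviations out.

5. Read amplitude A at peak time tp, then fit A·exp[−(t − tp)/τ]. Your initial recovery rate is A/τ.

Your silent cells test the extrapolation, as they should now be horizontal all the way along. If the resting period is very brief or contains spikes, the correction won't be dependable, so record a longer, quiet one.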